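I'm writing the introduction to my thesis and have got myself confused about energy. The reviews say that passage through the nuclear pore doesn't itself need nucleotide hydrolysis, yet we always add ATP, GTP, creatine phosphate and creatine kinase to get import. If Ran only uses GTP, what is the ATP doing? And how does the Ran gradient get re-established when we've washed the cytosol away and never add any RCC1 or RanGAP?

The ATP mainly keeps GTP topped up. Nucleoside diphosphate kinase transfers phosphate from ATP to GDP, while creatine kinase and creatine phosphate replenish the ATP, which extracts and permeabilized cells consume rapidly. With purified factors, GTP alone can support classical import.

The reviews are right that crossing the pore needs no hydrolysis. Energy pays for accumulation and receptor recycling: nuclear RanGTP releases cargo from importins, returns with them to the cytoplasm, and hydrolyses its GTP there.

The gradient re-forms because the enzymes that create it survive the washes:

- RCC1 remains bound to chromatin, where it loads Ran with GTP.
- A pool of SUMO-modified RanGAP1 remains attached to RanBP2 (Nup358) on the pore's cytoplasmic filaments.

What you lose is much of the Ran, its import carrier NTF2, RanBP1 and the soluble receptors. Adding cytosol, or purified Ran, NTF2 and importins, restarts the cycle when nucleotide is present.

For your introduction, you could write: "Translocation through the nuclear pore does not itself require nucleotide hydrolysis. Instead, directional transport is driven by the Ran GTPase cycle, in which chromatin-bound RCC1 and cytoplasmic RanGAP1 maintain a RanGTP gradient across the nuclear envelope."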